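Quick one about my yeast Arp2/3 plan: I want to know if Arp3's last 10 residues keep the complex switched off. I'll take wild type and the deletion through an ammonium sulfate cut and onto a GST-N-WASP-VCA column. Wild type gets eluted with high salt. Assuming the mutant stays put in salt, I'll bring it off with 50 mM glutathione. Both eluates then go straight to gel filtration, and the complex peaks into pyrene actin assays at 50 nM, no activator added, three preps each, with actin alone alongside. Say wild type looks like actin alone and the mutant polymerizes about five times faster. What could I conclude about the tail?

Glutathione works by releasing GST from the resin, so your mutant will come off together with the GST-VCA it is bound to. Salt releases wild type and leaves the activator on the column. Only the mutant therefore enters gel filtration mixed with a potent, dimeric activator.

Would sizing remove it? Free GST-VCA may partly resolve, but a complex that holds on through high salt could easily carry some into its peak. Just 5 to 10% occupancy would put roughly 2.5 to 5 nM activator in your assay, enough to stimulate nucleation while being easy to miss on a Coomassie gel. All three preps would share this bias.

So the fivefold difference wouldn't establish that the tail keeps the complex off. The deletion might simply bind VCA more tightly and bring it along. Purify both complexes identically without VCA, for example using a tagged subunit followed by ion exchange and gel filtration, and blot any existing preps for GST. If the mutant still nucleates faster having never met the column, you have good evidence for autoinhibition.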